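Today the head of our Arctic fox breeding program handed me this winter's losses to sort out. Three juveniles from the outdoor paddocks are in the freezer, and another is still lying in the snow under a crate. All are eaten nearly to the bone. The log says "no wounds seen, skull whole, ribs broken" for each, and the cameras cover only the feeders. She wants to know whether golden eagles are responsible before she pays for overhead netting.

"No wounds seen" tells me little. Eagles and corvids need only a few hours to strip a fox, so if I insist on wounds that bled, I will probably miss some eagle kills. What could survive that much feeding? A fox that fought back might still have feathers in its mouth, and nobody has looked.

I will start with the one outside, before anyone shifts its head. I will write down whether the jaws are closed, as that makes stray material less likely, then go over the teeth, cheeks, tongue and back of the throat. I will photograph any feather where it sits, take it out with clean forceps and keep it dry, away from those on the snow. I may as well save foreign hair, though its worth is unknown. The frozen three get the same treatment once thawed.

DNA swabs of any torn edges come next, and only then will I skin the heads, necks and forequarters. My best chance is the underside of the skin over the upper neck and shoulders. I am after talon holes ringed with hemorrhage, as opposed to paired canine marks with crushing.

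I will recheck the skulls, remembering that eagles can leave them whole in this species. The ribs tempt me to suspect a mammal, but eagles cut ribs too, so I need to look for tooth marks. Either way, ribs only tell me who ate.

Any feathers must go to a specialist or for DNA identification, since they might be a raven's.

I will call talon wounds that bled eagle predation. Eagle feathers in the mouth, with no trace of another killer, will count as probable. Feeding damage alone stays undetermined. An empty mouth will not clear the eagles, and plenty of fat will only weigh against starvation.

Nobody knows how often these signs mislead, so I will compare my calls with tracks, struggle marks and the feeder footage. She will get two totals, one with the probable cases and one without.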